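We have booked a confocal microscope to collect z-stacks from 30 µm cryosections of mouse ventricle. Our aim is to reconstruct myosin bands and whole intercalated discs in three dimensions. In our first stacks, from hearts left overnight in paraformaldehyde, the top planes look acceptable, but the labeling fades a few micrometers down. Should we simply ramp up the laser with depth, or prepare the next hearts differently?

Prepare them differently, because laser power cannot reveal protein that the antibody never bound. Use plain 3% glyoxal, made from 3 mL of 40% stock and 37 mL of PBS. Deliver it through the left ventricle after a PBS flush, then continue fixing overnight at 4°C.

Above all, omit the acetic acid and ethanol found in protocols for other samples. Thick brain sections make 9% glyoxal/8% acetic acid look like the natural choice, but in myocardium it can erase striations and shrink the very fibers you want to reconstruct. Even a tenth of that acid badly weakens disc staining.

Rinse the hearts, take them through 15% and 30% sucrose for a night apiece, and cut. Before blocking, give sections an hour in 0.5% Triton X-100 and 0.2% Tween-20 in PBS.

Myosin labeling may reach roughly half again as deep, so do not expect uniform signal through 30 µm. That estimate is tentative. At fixed laser settings, find the depth where intensity halves, compare it with paraformaldehyde, and reconstruct only the well-labeled planes.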